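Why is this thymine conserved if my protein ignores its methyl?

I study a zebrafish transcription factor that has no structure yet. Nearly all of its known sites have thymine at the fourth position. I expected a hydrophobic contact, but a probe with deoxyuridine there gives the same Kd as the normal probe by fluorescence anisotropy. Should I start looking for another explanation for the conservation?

Best answer: Keep your hypothesis for now. Without the methyl, the protein may distort the DNA and regain the lost energy elsewhere, leaving Kd almost unchanged.

Order four duplexes of about 60 base pairs, with T:A, U:A, C:G or 5-methyl-C:G at that position, and titrate them in replicate. Compare RT ln[Kd(U)/Kd(T)] with RT ln[Kd(C)/Kd(5-methyl-C)], judging both against your error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio is about 1 kcal/mol.

Then label one end of one strand and digest the T, U and methylcytosine duplexes with DNase I, both alone and with saturating protein. Read the protein-free lanes first. A uracil difference that appears only upon binding means its Kd describes an altered complex.

Rescue by methylcytosine with a normal footprint supports methyl recognition, although this could work through DNA shape. If neither pair differs, binding stays specific and the footprints match, look elsewhere. If both cytosine probes lose specific binding, the test is inconclusive.

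The evidence for compensation is thin and indirect, so let these controls decide for your protein.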